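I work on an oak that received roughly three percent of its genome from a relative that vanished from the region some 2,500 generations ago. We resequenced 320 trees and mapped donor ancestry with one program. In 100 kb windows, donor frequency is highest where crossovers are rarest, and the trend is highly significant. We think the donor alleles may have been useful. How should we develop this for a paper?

Your excess lies exactly where old tracts are easiest to find. They should average only 0.04 centimorgans, but that covers more bases where crossovers are rare. Uneven detection alone could create your negative trend, and its sign may change with the program or posterior cutoff.

Your window size matters too. For sparse, ancient ancestry, programs can match poorly over tens or hundreds of kilobases and match well only past several megabases. Those distances are not established for oaks, so measure your own.

Remap the trees with other programs, retaining both averaged posteriors and calls at loose and strict cutoffs. Place the maps and log recombination on a regular grid, then separate scales with a maximal overlap Haar wavelet transform. Correlate the coefficients scale by scale, first among maps and afterward against recombination. Use chromosome lengths as weights, and obtain errors by omitting each chromosome in turn.

Claim selection only where the maps agree and the sign holds throughout, after examining gene density. Benefit remains possible, but even unanimous programs could all be overlooking short tracts.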